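I nearly took a good fit to mean a sharp interface. Neutron scattering from oil and water mixed with sugar surfactants is usually modelled with one blurred boundary. Roughness can come out too low and area too high, probably because the bulky sugar groups form a layer that the model lacks.

The reading on plastics is firmer. Particles often take up pollutants in a quick burst, then slowly. A single exponential forced through zero has to raise its rate constant to cover the burst. In both cases, adjustable numbers seem to pay for something left out, and the curve still looks fine.

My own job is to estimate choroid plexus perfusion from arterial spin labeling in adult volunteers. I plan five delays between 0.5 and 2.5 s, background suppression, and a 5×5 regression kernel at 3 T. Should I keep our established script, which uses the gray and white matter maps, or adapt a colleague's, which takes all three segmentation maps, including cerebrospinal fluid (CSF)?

Our script fixes one contribution at zero without testing it, so any real signal there must move into the free terms. CSF is my sugar layer, or my early burst: labeled water enters it and persists, with a T1 of about 4.3 s. The gray matter coefficient is my rate constant. I would overstate plexus perfusion, and tidy residuals wouldn't warn me.

I'll adapt the colleague's script, since the difference is roughly 30% in the plexus and 10% in cortex, even at routine timings. After checking that the plexus is segmented as gray matter, I'll subtract the modelled arterial signal, regress on all three fractions at each delay, and fit kinetics to the gray matter term. The freed intercept for plastics represents early uptake, but my extra coefficient is less interpretable. Arterial signal contaminates it even after subtraction, so I won't call it blood–CSF exchange.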